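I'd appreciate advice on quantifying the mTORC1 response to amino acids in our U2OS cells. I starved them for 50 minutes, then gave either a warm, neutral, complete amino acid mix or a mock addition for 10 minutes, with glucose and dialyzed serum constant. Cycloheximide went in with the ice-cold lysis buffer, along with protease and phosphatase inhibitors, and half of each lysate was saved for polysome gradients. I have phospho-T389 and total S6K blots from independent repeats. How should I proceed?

Go ahead with the standard analysis. Cycloheximide complicates this readout when living cells sit in it, because they cannot replace short-lived mTORC1 restraints such as NPRL2. Yours met the drug only at lysis, after the stimulation was over, so that concern does not apply.

Using unsaturated exposures, subtract background and divide phospho-T389 by total S6K in each lane. Compare refed with mock-treated cells within each repeat, then summarize across repeats. You can report the difference as the mTORC1 response to amino acids.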